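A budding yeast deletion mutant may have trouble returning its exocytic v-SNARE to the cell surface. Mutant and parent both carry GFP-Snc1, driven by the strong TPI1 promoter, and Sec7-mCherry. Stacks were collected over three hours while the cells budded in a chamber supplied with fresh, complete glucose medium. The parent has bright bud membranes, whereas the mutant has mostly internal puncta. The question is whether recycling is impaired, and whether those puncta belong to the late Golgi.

Snc1 reaches the bud on secretory vesicles, is endocytosed, and returns through the Golgi. Its image reflects that cycle as long as the reporter remains readable. Trouble arises at low expression during acetate starvation, when Snc1 becomes diffuse and peripheral Golgi proteins can detach, so that Snc2 and an integral marker are needed. These cells were growing in glucose throughout, so Snc1 and Sec7 can be read as usual.

Let S be the surface signal and I the internal signal. If internalization has rate constant a and return has rate constant b, then at steady state aS = bI, neglecting synthesis and degradation. The surface fraction is therefore S/(S + I) = b/(a + b), which falls when return slows.

Subtract background, measure this fraction in cells with similar bud sizes, and compare the strains across independent cultures. Then count the share of internal green puncta that carry Sec7 to assign them to the late Golgi. A lower surface fraction supports impaired recycling, provided that endocytosis is not faster and general secretion is normal.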